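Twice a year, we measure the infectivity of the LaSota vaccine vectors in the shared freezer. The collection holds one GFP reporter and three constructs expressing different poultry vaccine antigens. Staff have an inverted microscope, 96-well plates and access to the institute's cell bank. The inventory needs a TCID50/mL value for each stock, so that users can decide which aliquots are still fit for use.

1. Request Vero cells and grow them attached in serum-free VP-SFM with glutamine. Other banked lines can hide infection, since HEK293 may merely show scattered round cells and DF-1 may look healthy.
2. Dispense 15,000 cells in 100 µL per well and leave them overnight to attach.
3. Swap the medium for 100 µL of tenfold virus dilutions, eight wells apiece. Include 1 µg/mL TPCK-trypsin throughout, so that mocks are a fair comparison.
4. After four and seven days at 37°C, mark wells with clumped, rounded cells or a torn sheet unlike the mocks. Overlooking faint positives makes good stocks seem weak.
5. Give every construct its own positive control, because the reporter can look convincing under conditions where a vaccine is barely visible.
6. Find the last dilution with all wells positive. Add its log10 reciprocal, the positive fractions at that and all greater dilutions, and 0.5. The total is log10 TCID50/mL.
7. At each stock's first check, compare cells and media on triplicate plates, as support for these conditions is still slim. Keep whichever gives early, clear damage, the highest titer and healthy mocks.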